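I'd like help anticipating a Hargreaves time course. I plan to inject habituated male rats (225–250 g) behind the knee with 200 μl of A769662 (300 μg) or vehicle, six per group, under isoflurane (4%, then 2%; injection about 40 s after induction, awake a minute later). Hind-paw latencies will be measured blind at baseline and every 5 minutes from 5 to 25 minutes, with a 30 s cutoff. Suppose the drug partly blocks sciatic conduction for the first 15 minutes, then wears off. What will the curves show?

Let's put the anesthetic and the block on the same time axis. We give isoflurane for only a minute or two, so little accumulates in muscle or fat, and brain levels fall within minutes through exhalation and redistribution. Our rats are awake about a minute after injection, leaving roughly four more minutes before the first reading. To hide the block, residual sedation would have to push vehicle latencies close to cutoff. After so brief an exposure, we would expect at most a small shift at 5 minutes, shared by both groups.

Next we check the room on our scale. If the lamp gives a typical baseline of roughly 10 to 12 seconds, we have nearly 20 seconds before the cutoff. A partial block that adds half again to the latency, or doubles it, still fits. A few animals reaching 30 seconds would make us underestimate the peak without losing the difference.

Could repeated heating distort the recovery? We apply roughly 10 to 20 seconds of heat every 300 seconds, so the skin has ample time to cool. Sensitization would have to shorten latencies by several seconds to mimic recovery, which is unlikely with a handful of trials that end at withdrawal.

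So we expect similar baselines, followed by a roughly flat vehicle curve, perhaps slightly raised at 5 minutes. In drug-treated rats, the injected side should show longer latencies at 5, 10 and probably 15 minutes, falling toward vehicle at 20 minutes and meeting it by about 25. The opposite paw, if we measure it, should stay near baseline. The exact peak depends on the depth of block, and because the sciatic nerve also carries motor fibers, some of the delay could reflect weaker withdrawal as well as reduced sensation.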